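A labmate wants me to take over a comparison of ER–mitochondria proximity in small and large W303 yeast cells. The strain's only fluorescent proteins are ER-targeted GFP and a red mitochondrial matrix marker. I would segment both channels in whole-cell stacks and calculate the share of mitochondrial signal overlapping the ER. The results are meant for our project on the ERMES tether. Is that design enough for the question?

I should run the overlap analysis as proposed. The reporter trouble in ERMES work comes when its subunit Mmm1 is tagged at the C terminus: roughly a quarter of W303 cells then show foci off mitochondria, without detectable partners, and counting those as contacts is wrong.

This strain has no tag on Mmm1, and my measurement comes entirely from two organelle labels. No Mmm1 focus can enter the calculation. I'll segment the channels, compute overlap as my measure of proximity and compare the two size groups.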